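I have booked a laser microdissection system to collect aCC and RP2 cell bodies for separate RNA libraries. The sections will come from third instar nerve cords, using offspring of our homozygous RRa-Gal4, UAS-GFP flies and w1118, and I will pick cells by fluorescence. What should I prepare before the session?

Change the parents first, so that both contribute the driver-GFP chromosome. Using your homozygous stock directly is easiest. The w1118 offspring carry a single copy, which marks essentially only aCC by third instar, leaving you no dependable RP2 to cut. Two copies should reveal both.

Reports on this are inconsistent, so stain a few homozygous fillets for GFP and HRP beforehand. Confirm that RP2 lies behind aCC and that labeling extends beyond muscle 1 to muscles 2, 9 and 10. Then collect both cell types from that same genotype.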